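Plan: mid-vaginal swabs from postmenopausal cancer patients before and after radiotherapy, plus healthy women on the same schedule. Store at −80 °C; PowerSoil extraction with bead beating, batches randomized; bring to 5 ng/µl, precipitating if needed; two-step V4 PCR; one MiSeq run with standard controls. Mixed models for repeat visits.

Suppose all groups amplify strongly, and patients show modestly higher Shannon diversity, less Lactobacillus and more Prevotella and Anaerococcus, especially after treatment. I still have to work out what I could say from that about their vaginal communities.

I could say that these patients have modestly more diverse vaginal communities than healthy women, with a smaller share of Lactobacillus and larger shares of Prevotella and Anaerococcus, and that the difference is more pronounced after radiotherapy.

Could DNA from swabs, kits or PCR reagents produce that pattern? It would have to make up an appreciable fraction of the template, and more so in patients. That happens when samples contain very few bacteria. Postmenopausal swabs can carry lower loads, but all groups here amplify strongly, which argues against template scarce enough for trace background to compete. Randomized extraction batches and a single run spread that background across groups, and the standard controls will show what it contains. The taxa also fit the site: Prevotella and Anaerococcus are ordinary residents of vaginal communities low in Lactobacillus, whereas typical reagent contaminants are water and soil organisms such as Ralstonia and Bradyrhizobium. Contamination is therefore an unlikely explanation, and I can read the profiles as biological.

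The baseline comparison tells me how patients already differed before radiotherapy. The group-by-visit term in the mixed model tells me whether they then changed more than healthy women did over the same interval. I'll report both, with effect sizes and confidence intervals, and adjust the taxon comparisons for multiple testing. The rise in Shannon diversity fits the taxonomic shift, since losing a dominant genus makes a community more even.

These are relative abundances at genus level, from an observational comparison, so I'll word the result accordingly. If the interaction supports the apparent change, my conclusion will be that cancer is associated with a less Lactobacillus-dominated, more mixed anaerobic vaginal community, which shifts further in that direction over the course of radiotherapy.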